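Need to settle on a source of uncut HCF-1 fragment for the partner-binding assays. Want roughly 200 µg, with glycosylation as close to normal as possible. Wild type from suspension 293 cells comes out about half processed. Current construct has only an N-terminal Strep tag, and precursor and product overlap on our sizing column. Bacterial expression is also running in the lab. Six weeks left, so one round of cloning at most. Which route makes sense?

I'd make a noncleavable version in your suspension 293 cells by disrupting OGT docking at the PRO repeats. OGT both cleaves and glycosylates HCF-1, but the upstream region recruits it independently, so glycosylation should stay near normal. Avoid mutating the cleavage-site glutamate: even glutamine there tightens OGT binding and lowers nearby glycosylation, probably by trapping the enzyme.

1. In weeks 1 and 2, change threonines 17, 19, 21 and 22 of every PRO repeat in your fragment to alanine, keeping the glutamate at position 10. Clone a repeat deletion alongside as a backup. For multiple repeats, order a synthetic gene with varied codons. Add a C-terminal His tag at the same time.
2. In week 3, transfect 30 mL, harvest at 48 to 72 hours, and blot for both tags and O-GlcNAc beside wild type.
3. In weeks 4 and 5, scale from the pilot yield, probably to 1 or 2 L, aiming for 400 µg to cover losses. Lyse with protease inhibitors and 1 µM Thiamet-G, then purify by Strep and sizing, adding nickel if truncated products remain.

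Normal glycosylation is less certain with multiple repeats, so compare the mutant with wild-type precursor, and check for copurifying OGT, which could bridge apparent interactions.

If your partners bind the repeats themselves, doubly tagged wild type purified through both tags is better, so clone it in parallel. Check that prep on a gel, because cleaved halves can stay associated. Bacterial protein is useful only as an unglycosylated control, and OGT inhibitors would sacrifice the glycosylation you want.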